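Dear colleague,

To measure how red light changes nitric oxide in retinal cells, people load them with a fluorescent dye and move them into clear buffer. With pyruvate present, light raises the signal. With no fuel, it doesn't, possibly because respiration is involved. Simplifying a medium for a cleaner measurement can thus remove something that the response requires. That brings me to your plan.

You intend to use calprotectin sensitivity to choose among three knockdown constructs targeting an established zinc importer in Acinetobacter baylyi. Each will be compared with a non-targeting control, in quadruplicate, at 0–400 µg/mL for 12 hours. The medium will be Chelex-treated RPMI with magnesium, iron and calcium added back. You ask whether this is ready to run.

Your cleanup also takes out more than you return, and cells missing one essential may be unable to show their competence at anything else. Your equivalent of pyruvate is manganese. Calprotectin will sequester what little remains, so even the control, with its importer fully expressed, may barely grow. An excellent knockdown could then look no different, and you would throw it away.

Unlike the light, your treatment itself removes the nutrient, so you must supply more than it can hold. Please make one change before starting: put 25 µM MnCl₂, final, throughout the main series, and continue to leave out zinc. Your highest dose can bind about 17 µM manganese.

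This hasn't held in every laboratory, so try one plate first, comparing manganese alone with neither metal, 25 µM zinc, and both. Favour a construct that falls behind the control with manganese alone and recovers when zinc is supplied.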